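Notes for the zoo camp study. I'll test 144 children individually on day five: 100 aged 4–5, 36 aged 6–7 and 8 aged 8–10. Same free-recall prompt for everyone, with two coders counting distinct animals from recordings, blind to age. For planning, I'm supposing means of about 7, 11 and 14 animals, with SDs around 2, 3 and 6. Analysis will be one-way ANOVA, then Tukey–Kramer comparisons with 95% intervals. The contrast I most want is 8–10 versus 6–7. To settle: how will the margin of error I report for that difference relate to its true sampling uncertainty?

Tukey–Kramer uses one pooled variance for every comparison, which is safe only if the spreads are similar or the imbalance is mild. Here the smallest group is by far the most variable, and the 100 youngest children dominate the pool.

The pooled variance would be about (99 × 4 + 35 × 9 + 7 × 36)/141 = 6.8. For 8–10 versus 6–7, that gives a standard error of √[6.8 × (1/8 + 1/36)] ≈ 1.0 and a margin of roughly ±2.4 animals. The true standard error is √(36/8 + 9/36) ≈ 2.2.

My expected difference of three animals would therefore look significant despite being only about 1.4 true standard errors from zero. I should switch to Welch's ANOVA with Games–Howell intervals, which give roughly ±6 on about eight degrees of freedom, and recruit more older children if possible.

As planned, my reported margin will be less than half as wide as it should be, and the nominal 95% interval will cover the true difference only about three times in four.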